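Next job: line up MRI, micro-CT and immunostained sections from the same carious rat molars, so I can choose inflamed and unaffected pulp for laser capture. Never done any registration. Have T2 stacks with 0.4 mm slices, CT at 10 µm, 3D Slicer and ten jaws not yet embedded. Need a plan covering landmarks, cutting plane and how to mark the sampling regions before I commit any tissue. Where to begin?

Start by taking one jaw through the whole workflow, with CT as the reference for both MRI and sections.

1. Finish CT before decalcifying. Pick six to eight well-spread landmarks, such as pulp horns, canal orifices and apices across all three molars.
2. Rigidly align MRI to CT with Fiducial Registration Wizard (SlicerIGT extension), reserving two landmarks to check the error.
3. Choose a mesiodistal plane through the lesion and pulp, and trim a parallel face on the jaw to guide embedding.
4. Outline candidate regions in Segment Editor. Mark brightness spreading beyond the horns and any dark zone beside an exposure, which may be the most inflamed tissue. A bright horn alone doesn't count, since sound horns are routinely bright in young rats. Each MRI slice spans much of the chamber, so take unaffected pulp from a separate sound molar.
5. Decalcify in 10% EDTA, pH 7.4, allowing roughly three to four weeks. For RNA, work cold and RNase-free, which takes longer.
6. Cut numbered serial sections at 7 µm, alternating staining and membrane slides. Photograph the block face every 50 µm.
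7. Match sections to resliced CT using dentin outlines, since pulp shrinks. Draw the final regions on the immunostains and transfer them to the adjacent capture slides.

Check alignment and extract quality before committing the other nine. If RNA is poor and you have unfixed jaws, switch to undecalcified cryosections on Kawamoto film. Don't leave fixed jaws waiting in formalin during the pilot.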